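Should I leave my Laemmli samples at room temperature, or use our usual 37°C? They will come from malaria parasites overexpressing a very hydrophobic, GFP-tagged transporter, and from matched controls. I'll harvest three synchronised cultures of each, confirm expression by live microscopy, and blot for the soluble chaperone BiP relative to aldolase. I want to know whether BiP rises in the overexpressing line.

You would be warming a mixture whose members differ in what they can withstand, and that can leave the least tolerant ones underrepresented. Your transporter is a candidate. Such proteins can become undetectable after 37°C in sample buffer, probably by clumping, so a first blot for the transporter itself would need an unwarmed portion.

For that loss to mislead you, though, your conclusion would have to depend on the transporter's band. You are establishing expression in living cells, before any buffer is added, and both proteins that you will measure on the membrane are soluble. The transporter could aggregate in the tube without changing your answer.

Use your usual 37°C for all the samples, keep the signals within the linear range, and compare the BiP-to-aldolase ratios between lines.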